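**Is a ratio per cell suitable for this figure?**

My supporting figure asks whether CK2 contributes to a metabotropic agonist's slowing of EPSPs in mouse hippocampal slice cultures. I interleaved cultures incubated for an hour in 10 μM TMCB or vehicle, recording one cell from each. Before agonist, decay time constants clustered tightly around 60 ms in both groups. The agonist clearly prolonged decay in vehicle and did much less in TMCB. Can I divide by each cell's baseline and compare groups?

**Best answer**

Yes, that analysis suits these data. Ratios mislead when pretreatment has already changed the denominator. CK2 inhibitors sometimes lengthen EPSPs on their own, including when SK channels are blocked, so that an agonist has little left to add and merely looks ineffective. This is not seen consistently across labs, which is why everyone should look at their own raw time constants.

Yours start at about 60 ms with or without TMCB. There is no prolonged baseline for the ratio to hide, and the treated cells began with as much room to slow as the controls.

For each cell, divide the time constant in agonist by its baseline time constant, using the same fitting window throughout. Compare the ratios between groups, for example with Welch's t test on their logarithms, and report the effect with its confidence interval. Test that difference directly, since significance in one group and not the other is insufficient. Plot the paired values in milliseconds alongside it. A clearly smaller ratio in TMCB is reasonable supporting evidence that CK2 contributes to the slowing.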